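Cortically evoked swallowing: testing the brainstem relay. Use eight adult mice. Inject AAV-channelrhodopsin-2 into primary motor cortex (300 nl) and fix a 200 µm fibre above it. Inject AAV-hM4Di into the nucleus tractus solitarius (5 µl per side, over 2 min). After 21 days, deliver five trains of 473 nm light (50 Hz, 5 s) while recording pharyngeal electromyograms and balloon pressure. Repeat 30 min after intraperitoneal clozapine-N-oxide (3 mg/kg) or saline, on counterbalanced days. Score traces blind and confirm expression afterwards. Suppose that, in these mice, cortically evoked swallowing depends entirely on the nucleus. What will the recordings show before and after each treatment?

With an intact relay, light would evoke pharyngeal bursts and pressure waves at both baselines and after saline, and these would shrink or vanish after clozapine-N-oxide. Could the treatments weaken swallowing without hM4Di? The drug alone is unlikely to abolish it at 3 mg/kg, and an ordinary viral injection of roughly 50 to 200 nl is usually well tolerated.

However, 5 µl per side is some 25 to 100 times that volume. The nucleus occupies roughly a microlitre or less, and it would receive 10 µl in total within minutes. This would tear and compress the dorsal medulla, including circuits controlling breathing and blood pressure. Some mice would probably die or need euthanasia, and three weeks would not restore the neurons lost in survivors. Virus would also reach the neighbouring hypoglossal nucleus and reticular formation, so silencing could impair the motor output itself.

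The experiment needs roughly 100 nl per side, delivered over several minutes, with a control-virus group also given the drug. As written, expect survivors to show weak, erratic or absent evoked swallows before either treatment, with no change after saline. Clozapine-N-oxide may reduce whatever response remains, but that reduction could not be assigned to the nucleus tractus solitarius.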